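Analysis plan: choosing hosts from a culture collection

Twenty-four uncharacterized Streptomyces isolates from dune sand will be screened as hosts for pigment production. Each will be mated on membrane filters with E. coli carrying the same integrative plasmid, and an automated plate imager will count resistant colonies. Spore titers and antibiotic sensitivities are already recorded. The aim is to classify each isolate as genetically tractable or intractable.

The usual screen uses only soy flour mannitol agar, which can make a tractable isolate score zero. We will mate every isolate on casein starch agar too, with 10 mM MgCl₂ in both media. Each will be tested with ET12567/pUZ8002 and with methylating S17-1, sometimes over ten times more productive. Because these preferences may not generalize, all four counts will be reported separately. Imaging will continue for ten days or more, and smooth, sporeless colonies will be restreaked without added salts and checked by PCR before any isolate is called negative.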